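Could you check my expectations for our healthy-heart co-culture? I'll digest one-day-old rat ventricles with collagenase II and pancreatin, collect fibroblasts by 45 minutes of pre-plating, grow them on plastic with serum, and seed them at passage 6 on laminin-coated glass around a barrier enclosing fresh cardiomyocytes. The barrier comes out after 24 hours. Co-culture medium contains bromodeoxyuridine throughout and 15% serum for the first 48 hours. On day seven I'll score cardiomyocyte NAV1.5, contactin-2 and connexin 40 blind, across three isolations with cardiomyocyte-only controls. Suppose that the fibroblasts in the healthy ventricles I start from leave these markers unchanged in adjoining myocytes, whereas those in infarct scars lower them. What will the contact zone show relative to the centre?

Healthy fibroblasts would give you no difference, but will these still behave like healthy fibroblasts? On stiff plastic with serum, cardiac fibroblasts start becoming myofibroblasts within days, and most have converted within the first few passages. By passage 6, yours should be much closer to scar cells than to those you isolated. Glass and 15% serum will sustain that state, and bromodeoxyuridine limits division without reversing it.

Once the barrier is out, myocytes at the edge will have up to six days beside these cells, while those in the centre have little contact. Your cardiomyocyte-only controls can exclude an edge artefact, but all three isolations will share the activation. To model healthy ventricle, I'd use freshly isolated, unpassaged fibroblasts, ideally on a soft substrate with less serum, and compare their α-smooth muscle actin fibres with the passage 6 cells at seeding and on day seven.

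As planned, the contact zone will most likely show lower NAV1.5, contactin-2 and connexin 40 than the centre, giving the scar pattern despite the healthy source.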